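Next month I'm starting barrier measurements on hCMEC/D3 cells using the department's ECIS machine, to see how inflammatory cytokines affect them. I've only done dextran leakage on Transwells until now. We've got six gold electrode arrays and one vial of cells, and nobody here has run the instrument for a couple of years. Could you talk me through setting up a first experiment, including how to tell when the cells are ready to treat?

Expand your vial and freeze stocks first. Meanwhile, check the instrument with its test array, then run one array with medium overnight.

Pilot one array with cells. Treat with 10 mM cysteine for 10 minutes, rinse, coat with collagen I (150 µg/mL, one hour), and rinse again. Seed about 50,000 cells per square centimetre in 400 µL for eight-well arrays, leaving one well cell-free. Record at multiple frequencies and feed every two days.

Treat when capacitance at 64 kHz has bottomed out and resistance at 4 kHz has plateaued for 12 hours, usually after three to five days. Modest resistance is normal for hCMEC/D3.

Feed the evening before, omitting hydrocortisone, which dampens inflammation. Add prewarmed TNF-alpha (10 ng/mL final) or vehicle in triplicate, and follow resistance relative to baseline for 48 hours.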